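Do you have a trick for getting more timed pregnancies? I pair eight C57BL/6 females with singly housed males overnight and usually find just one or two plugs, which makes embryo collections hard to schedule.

Pair only females that are in proestrus or estrus. One or two plugs from eight is normal for randomly chosen mice on a four to five day cycle, and selecting them often raises that to around half.

Look over 20 to 25 females in the late afternoon and take those with a swollen, pink, moist, gaping vaginal opening. Put one or two into each male's cage before lights out, then check early next morning with a blunt probe, since plugs can sit deep or fall out.

If you have fewer females, group house them for 10 to 14 days, then add soiled male bedding. Estrus tends to peak on the third night, so bedding on Monday means pairing on Wednesday. Females of 8 to 16 weeks and proven males of 3 to 8 months work best. Rest males for a few days after a plug, and replace those that repeatedly fail.

For an immovable date, you can give 2.5 to 5 IU PMSG, then the same dose of hCG 46 to 48 hours later at pairing, if your protocol covers it. This suits early embryos best, as crowding causes delays and resorptions later.

Weigh females on plug day, too. A gain of about 2 g by E8 to E10 usually means pregnancy, which saves sacrificing an empty female.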